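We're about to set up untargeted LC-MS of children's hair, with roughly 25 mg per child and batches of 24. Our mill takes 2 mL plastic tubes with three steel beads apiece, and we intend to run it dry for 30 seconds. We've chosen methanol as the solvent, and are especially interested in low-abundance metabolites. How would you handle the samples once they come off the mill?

Start from the fact that your mill knocks something hard against something soft. Even good plastic gets nicked that way, and an extracting liquid will wash the plastic's own compounds out of the nicks.

If you added methanol to the tubes as they came off the mill, those compounds would accompany every child's sample into the ion source. They could push faint metabolites below detection, and you would take those for absent. No later blank filtering could undo that.

Have 24 clean tubes tared and waiting, plus extras for milled, mock-transferred blanks. Shake each dry powder into its new tube, keeping the beads out, and weigh it. Throw the scratched tube away without scraping or rinsing it. Only now add 1 mL of methanol, and sonicate for an hour in an ice bath. When you analyse the data, allow for the powder you discarded by dividing each intensity by the mass that reached the new tube.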